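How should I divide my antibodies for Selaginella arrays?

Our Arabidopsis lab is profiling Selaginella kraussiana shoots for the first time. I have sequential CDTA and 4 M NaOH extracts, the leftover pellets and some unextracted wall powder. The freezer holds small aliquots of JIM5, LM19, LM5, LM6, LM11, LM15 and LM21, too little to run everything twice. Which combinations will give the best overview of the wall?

Put JIM5, LM19, LM5 and LM6 on the NaOH extract first. Spikemosses release their homogalacturonan, galactan and arabinan epitopes mainly in alkali, so the familiar habit of seeking pectin in CDTA could leave you thinking they have almost none.

JIM5 is the tempting one to cut, since it prefers partly methyl-esterified homogalacturonan and alkali strips esters. Keep it, because it can still bind material extracted with 4 M NaOH. Its performance after alkali varies between labs, so run LM19 beside it to catch unesterified homogalacturonan it might miss.

Then work through the rest:

1. Use LM11, LM15 and LM21 on NaOH alone, where nearly all spikemoss hemicellulose signal appears. If you later add untested plants or tissues, pilot the whole panel on both extracts.
2. Spend any remaining pectin antibody on CDTA. The evidence rests mostly on one spikemoss species, so it is worth confirming the pattern in yours.
3. For each antibody run on both, calculate the alkali share as NaOH signal / (CDTA signal + NaOH signal). Use unsaturated spots representing equal starting wall mass. Abandon an extract only when it consistently contributes next to nothing.
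4. Check surprising signals by pretreating arrays with rising doses of an enzyme specific to that polymer, alongside buffer controls. Real signal should fade or vanish.
5. Before describing pectin as scarce, measure sugars in the wall powder, both extracts and the pellet. Much of the wall can stay insoluble, and extending the extraction will not fix that. Immunolabeling sections can show what stayed behind.

Treat the profile as semi-quantitative. The share describes antibody signal and is not a fraction of polymer mass. Also, JIM5 binding in NaOH tells you nothing about how esterified the pectin was in the living shoot.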